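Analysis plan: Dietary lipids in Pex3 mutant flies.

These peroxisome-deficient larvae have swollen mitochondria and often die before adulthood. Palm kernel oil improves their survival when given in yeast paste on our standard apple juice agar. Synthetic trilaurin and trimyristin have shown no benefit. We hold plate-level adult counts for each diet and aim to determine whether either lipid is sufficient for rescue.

Existing counts cannot settle sufficiency because our agar contains nipagin. Its mitochondrial toxicity, combined with any harm from synthetic lipids, could conceal their whole benefit despite rescue by the oil. This mechanism is untested, and evidence for masking covers only one mutant.

Before reformulating, we will cross agar with or without nipagin with four diets: unsupplemented, trilaurin, trimyristin and oil. Doses and delivery will remain fixed. Mutants and healthy controls will each receive at least five fresh plates of 25 first-instar larvae per condition, with more if variability requires. Microbial growth will be recorded.

Benefit will be survival minus unsupplemented survival on the same agar. Our primary estimate will be benefit without nipagin minus benefit with it, with a 95% confidence interval treating plates as replicates.

A lipid outperforming its nipagin-free control will be declared sufficient under those conditions, then compared with oil. Uniform improvement after omission will indicate general toxicity. Reduced survival in supplemented healthy controls will flag adverse effects. Persistent failure will prompt checks of purity, dose, uptake and combinations.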